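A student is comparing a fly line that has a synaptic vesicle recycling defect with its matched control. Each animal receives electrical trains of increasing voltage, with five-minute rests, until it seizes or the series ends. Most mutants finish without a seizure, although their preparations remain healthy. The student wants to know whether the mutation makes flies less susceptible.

Every mutant that withstood the strongest train had received all the weaker ones first.

**Why does that matter?** Limited evidence suggests that weak trains can suppress later seizures despite the rests, and unequally across genotypes. Non-responders therefore need not have high thresholds.

**What should the student add?** Randomly assign fresh flies of each genotype to the original series or one starting above typical responder thresholds, with the same maximum.

**How is the outcome read?** Compare the fractions seizing. Resistance under both schedules supports lower susceptibility, while resistance only after weak trains suggests stimulation history.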